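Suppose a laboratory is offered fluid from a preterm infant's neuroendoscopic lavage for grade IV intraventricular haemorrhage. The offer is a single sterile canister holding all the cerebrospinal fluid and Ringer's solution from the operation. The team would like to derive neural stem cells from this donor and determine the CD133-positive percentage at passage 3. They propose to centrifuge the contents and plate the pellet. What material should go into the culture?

Fluid leaves the ventricles in two stages, first as undiluted cerebrospinal fluid and then as lavage. Collected apart, these give cultures about two thirds and one quarter CD133-positive at passage 3, which is why a separate first draw is grown alone. Here both stages share one canister. Every portion is therefore the same mixture, and discarding some would lose cells without raising purity. The team should proceed as proposed: spin all of it at 370 × g for 10 minutes, culture the pellet and measure CD133 at passage 3.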